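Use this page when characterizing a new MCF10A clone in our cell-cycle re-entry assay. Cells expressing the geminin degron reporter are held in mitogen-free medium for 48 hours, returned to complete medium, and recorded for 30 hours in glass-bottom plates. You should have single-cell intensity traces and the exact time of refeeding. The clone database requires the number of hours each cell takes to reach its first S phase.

1. Fit F(t) = a + b·t + c·max(0, t − t0) where each trace starts its sustained rise. Always use this fit, because the offset below depends on it.
2. Calculate entry as t0 + d − refeeding time. The offset d is essential because, after starvation, detectable DNA synthesis trails reporter onset by about an hour. Using t0 alone dates APC/C-Cdh1 inactivation and places S phase too early.
3. To measure d, film a companion plate with released and cycling wells. During the wave of entry, label with EdU for 10–15 minutes and fix immediately, which captures synthesis directly.
4. Pair nuclei with traces and bin by onset-to-fixation time, using 20–30 minute bins and ideally over 50 cells each. Read d where median EdU becomes persistently higher than in reporter-low G1 cells.
5. Confirm that cycling wells give approximately zero and repeats agree, since the expected hour is only lightly supported.
6. If calibration is pending, enter d as one hour and flag it as assumed. Restrict this to the first cycle after starvation, because cycling cells need no offset.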